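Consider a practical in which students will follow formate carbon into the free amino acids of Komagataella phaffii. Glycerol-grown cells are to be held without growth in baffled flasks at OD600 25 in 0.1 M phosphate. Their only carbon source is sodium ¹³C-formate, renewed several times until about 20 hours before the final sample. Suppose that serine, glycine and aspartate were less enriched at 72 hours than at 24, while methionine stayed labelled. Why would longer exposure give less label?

This pattern is characteristic of such cultures. Free-metabolite labelling increases and then recedes despite refeeding, and formate consumption slows after the first day. Methionine is an exception and can disguise the trend. A three-day sample consequently underestimates assimilation.

Two explanations have been proposed, and both await testing. Formate may yield too little energy, so that starving cells release unlabelled biomass carbon into the free pools. Alternatively, consumption of sodium formate may overwhelm the buffer, raising the pH and slowing uptake. The decline alone does not distinguish between them.

Under either explanation, sampling at 24 hours recovers more label than sampling at 72. One workable regimen supplies 30 mM labelled formate and restores that concentration, after measurement, at 7, 17 and 22 hours, with unlabelled controls in parallel.

Where longer exposure is essential, compare cultures kept at pH 6 by acid addition with unadjusted cultures, feeding both throughout. Measure pH and the labelling of serine, glycine and aspartate at 24 and 72 hours. Use titration if it alone preserves the label. If both groups decline, retain the 24-hour harvest.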